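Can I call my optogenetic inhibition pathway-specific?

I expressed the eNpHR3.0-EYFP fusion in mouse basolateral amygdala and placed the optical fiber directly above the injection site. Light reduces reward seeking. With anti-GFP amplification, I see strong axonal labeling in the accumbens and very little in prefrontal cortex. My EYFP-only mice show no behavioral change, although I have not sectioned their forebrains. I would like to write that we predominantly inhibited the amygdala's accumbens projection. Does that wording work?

Your staining does not yet support it. Because EYFP is attached to the pump, you have mapped where the pump accumulates. Your light falls on cell bodies, and suppressing spikes there can reduce output through axons containing no detectable opsin. Amplification does not guarantee that you will see those axons.

Receptor fusions can underreport projections, although the evidence is qualitative and your opsin needs its own check. Section the EYFP-only brains. Make sure serotype, promoter, titer, volume, coordinates and expression time were comparable and that similar amygdala populations are labeled. Then stain and image matched sections from both groups identically.

If free EYFP reveals more prefrontal fibers, list that output as potentially inhibited. If the maps agree, you can say that the cells preferentially target the accumbens over prefrontal cortex. Calling the prefrontal output spared would require measuring transmission there with and without light.

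To assign the behavior to accumbens-projecting neurons, restrict the opsin to them with a retrograde recombinase and repeat the task, remembering that their collaterals remain exposed.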